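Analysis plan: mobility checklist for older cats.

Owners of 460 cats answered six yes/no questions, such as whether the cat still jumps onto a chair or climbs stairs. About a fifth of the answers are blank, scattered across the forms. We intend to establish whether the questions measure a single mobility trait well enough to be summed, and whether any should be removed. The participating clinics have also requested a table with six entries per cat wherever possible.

Primary analysis. We will fit a Rasch model by marginal maximum likelihood to all recorded answers, leaving blanks empty. Fit will be assessed with Q1, which compares observed and expected item counts within score groups. Scalability H will come from pairwise tables.

We will not insert each cat's likeliest answer. Doing so turns every 60% chance into a certain yes, making filled entries fixed functions of the other answers. Refitting leaves that distortion in place, and Q1 can then reject a correct model much or most of the time, even if owners skipped questions purely by chance. Inserting each cat's rounded mean is also excluded, since it can pass Q1 while inflating latent variance, H and reliability.

Clinic table. For cats with at least four answers, we will estimate mobility θ, take item difficulty δ, and calculate p = 1/(1 + exp(δ − θ)). A blank becomes yes if a uniform random number between 0 and 1 falls below p, and no otherwise. Other cats will retain only their recorded answers. Reported difficulties will come from the primary fit, because even random filling can distort their spread.

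Cross-check. Q1 can reject somewhat too often with incomplete records, so we will repeat it on complete forms. We will not rely on their parameter estimates. If owners of stiffer cats skip more questions, which our data cannot exclude, complete forms will overstate mobility.

Calibration. Evidence for these choices is narrow, so we will simulate datasets from our fitted model and delete answers at our observed rates, both randomly and preferentially at low mobility. After rerunning the entire analysis, we will compare rejection rate, H, reliability, latent variance and difficulty spread with the undeleted results. No question will be removed before this check. Our report will note that trait-related gaps this frequent could bias some indices under any of these approaches.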